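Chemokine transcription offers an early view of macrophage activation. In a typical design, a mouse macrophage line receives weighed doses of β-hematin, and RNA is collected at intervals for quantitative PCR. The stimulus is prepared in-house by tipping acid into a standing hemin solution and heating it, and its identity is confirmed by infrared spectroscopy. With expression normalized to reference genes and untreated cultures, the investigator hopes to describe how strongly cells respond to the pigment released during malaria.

Reference genes correct for RNA input, but they cannot correct for an unrepresentative stimulus. Abrupt, unstirred precipitation favors aggregates of 0.06–0.14 µm crystallites, whose characteristic infrared bands match those of larger crystals. Per microgram, these aggregates induce more chemokine mRNA than parasite-sized synthetic crystals and activate NF-κB more strongly, sooner and more briefly. Greater surface area is the suspected cause, but it provides no usable correction factor.

Size must therefore be set during synthesis. Stir 500 mg hemin gently into 100 ml degassed 0.1 M NaOH for 30 minutes. Continue stirring during a 20-minute dropwise addition of propionic acid to about pH 4, then leave the mixture still for 18 hours at 70°C. Alternate three 3-hour washes in 0.1 M sodium bicarbonate with water, follow with three rounds of methanol and water, and vacuum-dry over phosphorus pentoxide.

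Every batch must meet two criteria or be remade. Scanning electron microscopy must show uniform crystals of 0.8–1.0 µm. The Cu Kα (031) and (131) reflections should be about 0.3° wide at half maximum, with allowance for instrumental broadening, as opposed to about 0.8° for nanocrystals. Diffraction alone would admit oversized crystals, which generally induce chemokines less well.

Repeat the time course with the original and accepted batches at 5, 25 and 50 µg/ml. As a functional check, treat parallel wells with and without 100 U/ml IFNγ and divide 24-hour nitrite from the combined treatment by the IFNγ-only value. At the highest dose, expect roughly two for parasite-sized crystals and three for nanocrystals. These guides derive from one cell line, and even the ranking may differ in liver or human cells.

Finally, include natural pigment at equal heme doses. It carries lipids and can stimulate more than acid-precipitated hemozoin. Because that evidence is narrow and involves crystals of unknown size, only direct comparison establishes which way the substitute errs.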